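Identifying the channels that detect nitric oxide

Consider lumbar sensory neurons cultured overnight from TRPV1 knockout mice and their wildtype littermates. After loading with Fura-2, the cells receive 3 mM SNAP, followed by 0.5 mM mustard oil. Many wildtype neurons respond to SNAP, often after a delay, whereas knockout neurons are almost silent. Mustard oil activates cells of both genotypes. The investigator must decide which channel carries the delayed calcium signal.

TRPV1 seems the obvious answer, but its deletion can also disable TRPA1 responses to SNAP while leaving strong mustard oil effective. Pretreat wildtype cells for three minutes with 1 µM BCTC (blocking TRPV1) or 100 µM AP-18 (blocking TRPA1). A signal removed only by AP-18 implicates TRPA1. Then sensitize knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Recovery, absent in double knockouts, suggests that TRPV1 normally supports its partner. Evidence is sparse, laboratories differ, and lidocaine responses often survive deletion, so pilot each agonist, measuring amplitudes and counts.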